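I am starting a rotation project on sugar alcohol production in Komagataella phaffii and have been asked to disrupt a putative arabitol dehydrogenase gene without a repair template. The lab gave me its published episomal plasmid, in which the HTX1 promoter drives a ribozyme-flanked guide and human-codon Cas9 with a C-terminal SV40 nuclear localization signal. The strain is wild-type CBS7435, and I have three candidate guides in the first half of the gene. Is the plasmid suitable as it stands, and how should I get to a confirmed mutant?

Yes, use it as it stands. The SV40 signal becomes a concern in this yeast when the same layout is copied for MAD7, which then usually edits very poorly and needs a suitable pairing of coding sequence and localization signal, generally the one from Set7. Your nuclease is Cas9, for which human codons plus SV40 are an established, effective combination. There is no reason to rebuild it.

1. Check that each guide lies beside a Cas9 PAM in your strain and has no close match elsewhere in the genome. Favor cuts early enough for a frameshift to remove essential parts of the enzyme.
2. Clone each guide separately. Adjust the hammerhead ribozyme's pairing arm to match the start of each spacer, and sequence the finished cassettes.
3. Transform the circular plasmids, including a no-guide control and, if available, a proven GUT1 guide. Plate on selective medium and record colony counts.
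4. Patch the GUT1 transformants on glucose and glycerol. Poor growth on glycerol alone gives a quick indication that editing is working in your hands.
5. Pick about a dozen random colonies per experimental guide, amplify across the cut site and sequence the products. Small insertions and deletions will not show reliably on an ordinary gel.
6. Estimate the frameshift fraction p. If you need more clones, the chance of finding at least one among n colonies is 1 − (1 − p)^n. At p = 0.5, five colonies give about 97%.
7. Streak promising clones to single colonies, grow them without selection, and confirm plasmid loss by antibiotic sensitivity. Sequence the locus again and keep two independent mutants for your production measurements.

If the control edits well but all three guides fail, design new guides and consider whether losing the gene impairs growth on your recovery medium.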